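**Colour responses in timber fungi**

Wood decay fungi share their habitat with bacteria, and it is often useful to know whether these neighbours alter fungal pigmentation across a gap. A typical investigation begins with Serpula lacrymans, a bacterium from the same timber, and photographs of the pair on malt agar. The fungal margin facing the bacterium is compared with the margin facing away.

Such comparisons need sparse mycelium. Uniform nutrient agar, even a minimal formulation, produces thick growth in which induction can be missed, perhaps because the inducer is shared among too many cells. Therefore, omit carbon and nitrogen sources from the plate and start each organism on a separate 15 mm plug of suitable medium set into it. Score the thin hyphae approaching the bacterium before they touch it. Support for this layout comes from a single, different pairing, so first confirm that the fungus, grown alone, spreads outward without colouring.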